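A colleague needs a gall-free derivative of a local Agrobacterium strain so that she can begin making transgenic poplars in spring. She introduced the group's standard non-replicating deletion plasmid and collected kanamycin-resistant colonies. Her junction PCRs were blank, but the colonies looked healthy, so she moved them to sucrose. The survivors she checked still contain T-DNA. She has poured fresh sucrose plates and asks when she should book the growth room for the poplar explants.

The blank junction PCRs suggest that nothing integrated, as happens in some strains. Fresh sucrose and further screening cannot repair that, so the booking should wait.

She should rebuild on replicating pVS1, marking the backbone with sacB and eforRed and putting FRT-bounded spectinomycin resistance and sfGFP between the arms. Transformants need a night in antibiotic-free liquid to lose the plasmid before plating on M9 with spectinomycin and 10% sucrose. Green colonies free of red are her candidates. Their frequency is uncertain, so she should book after verifying replacement and Flp excision.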